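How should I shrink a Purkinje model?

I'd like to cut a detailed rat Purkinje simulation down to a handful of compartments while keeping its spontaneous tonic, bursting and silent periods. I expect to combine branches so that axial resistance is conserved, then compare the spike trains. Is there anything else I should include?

Add a single long, thin compartment with active dendritic properties just after the soma, and refit potassium accumulation to the original tonic duration. Heavy merging shortens the dendrites and wipes out tonic firing. These two changes bring it back, which extra load won't do.

Start at 400 µm long by 3 µm across for 250 Ω·cm, rescaling dendritic membrane properties for lost area. Go longer for missing tonic firing. For missing bursts, try both directions, as neocortical pyramidal models can lose them either way. Keep the length that reproduces every original mode at your resistivity.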